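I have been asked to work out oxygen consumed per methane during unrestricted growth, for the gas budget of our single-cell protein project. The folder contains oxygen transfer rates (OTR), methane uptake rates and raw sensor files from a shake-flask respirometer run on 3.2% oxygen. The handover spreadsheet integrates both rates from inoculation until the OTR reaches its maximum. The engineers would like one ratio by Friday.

These rates come from repeatedly sealing the flask and letting the cells draw down its gas. With so little oxygen present, each closure removes an appreciable share, and the baseline also slips as respiration climbs. That erodes the driving force, probably one reason to expect an hours-long bend before the plateau. The spreadsheet's window would therefore include restricted growth, when the ratio can be higher. I'll integrate both rates only where ln(OTR) rises linearly, then divide oxygen by methane. The explanation isn't proven, so I'll look for both declines in the sensor files.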